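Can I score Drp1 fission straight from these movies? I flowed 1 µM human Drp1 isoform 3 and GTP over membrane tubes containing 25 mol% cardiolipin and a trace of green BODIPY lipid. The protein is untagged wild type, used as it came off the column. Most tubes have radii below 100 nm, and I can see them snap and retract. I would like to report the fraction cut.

Best answer: Yes. Divide the tubes cut by the tubes observed over a fixed time, group them by radius, and include a control without GTP.

Extra validation matters when Drp1 itself carries a dye or GFP. The label can disable it while unlabeled protein in the mixture does the cutting, so such probes need binding and lipid-stimulated GTPase tests alone. Labs report mixed results with labels, so check any you adopt later. Your BODIPY is on a lipid and all your Drp1 is unmodified, so go ahead and count.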